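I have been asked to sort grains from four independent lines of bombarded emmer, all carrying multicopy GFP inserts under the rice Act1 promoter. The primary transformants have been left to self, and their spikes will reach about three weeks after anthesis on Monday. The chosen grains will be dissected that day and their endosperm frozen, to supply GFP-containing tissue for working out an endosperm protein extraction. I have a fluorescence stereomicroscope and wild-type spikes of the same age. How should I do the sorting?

I should sort directly on endosperm fluorescence and keep the grains that clearly glow. With bombarded Act1-GFP emmer I would hesitate if I were choosing plants, because fluorescent grains can give dark seedlings, sometimes throughout an event. But Monday's grains are going into an endosperm extraction. The tissue I score is the tissue we will use, and a germination test would tell me nothing I need.

My procedure will be as follows.

1. I will harvest each line separately, record its age, and keep the grains cool and moist.
2. I will look at wild-type grains first to learn the background, then fix the illumination, filters and magnification for the session.
3. I will examine the endosperm of each transgenic grain. Where the green outer layers obscure it, I will peel them back, treating the controls the same way.
4. I will call a grain positive only when its endosperm is plainly brighter than wild type. Doubtful grains will go in their own dish and stay out of the extraction.
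5. I will record the positive, negative and doubtful counts for each line. A ratio near 3:1 would be consistent with one locus expressing in endosperm, although that locus could hold several copies. A different ratio would not disqualify a bright grain for this purpose.
6. I will remove the embryo and outer layers from each positive grain, confirm that the isolated endosperm glows, and freeze it promptly in a tube labelled by line.
7. I will prepare wild-type endosperm in the same way as a negative control for the extraction.

Keeping the lines in separate tubes will let whoever develops the protocol compare buffers on similar starting material. I will book the microscope for Monday, select on endosperm alone, and freeze the tissue the same day.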